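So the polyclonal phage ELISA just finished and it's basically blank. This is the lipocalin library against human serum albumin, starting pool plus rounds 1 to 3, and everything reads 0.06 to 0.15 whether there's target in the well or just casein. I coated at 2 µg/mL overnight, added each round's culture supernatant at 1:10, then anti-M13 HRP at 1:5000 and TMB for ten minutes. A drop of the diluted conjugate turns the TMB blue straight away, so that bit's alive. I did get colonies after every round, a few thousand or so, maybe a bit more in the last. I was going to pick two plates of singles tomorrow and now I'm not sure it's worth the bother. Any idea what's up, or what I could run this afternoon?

My first suspect is too little phage or display in the wells, followed by no real enrichment yet, since a steady few thousand colonies could be background. Poor coating is third. Your TMB test shows the HRP works, but not that the antibody binds phage.

This afternoon, coat strips for an hour at 37°C and run these:

1. Coat known M13 and each supernatant directly, block, and detect with anti-M13. If known phage is blank, replace the conjugate and check buffers for azide. If only the supernatants are weak, titer them overnight, expecting 10^10 to 10^12 cfu/mL.
2. Capture phage with an antibody to your display tag. A blank despite plentiful phage means poor display, so rescue again without glucose at 30°C, checking amber suppression if needed.
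3. Coat albumin at 10 µg/mL and add supernatant at 1:2, or PEG-concentrated phage at about 10^11 per well. Verify coating with an anti-albumin antibody. If you panned on biotinylated albumin, present it on streptavidin here too.

If albumin-specific signal appears, pick both plates. If the controls work but albumin stays blank, pick one, since pools can hide rare binders, and start a fourth round. Keep BSA out of the buffers, as it can compete, and include a no-target selection. Roughly tenfold more colonies with target would justify further screening.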